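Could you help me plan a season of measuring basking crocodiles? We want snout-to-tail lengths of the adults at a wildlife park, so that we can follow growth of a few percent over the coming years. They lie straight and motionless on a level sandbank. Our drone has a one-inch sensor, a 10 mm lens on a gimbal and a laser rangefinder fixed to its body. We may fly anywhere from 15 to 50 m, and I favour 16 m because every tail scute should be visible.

Give your first day to choosing the height, since measurement scatter could be as large as the growth you want to see. A detailed picture does not guarantee a repeatable length. Straight, motionless dolphins, photographed with a 25 mm lens on Micro Four Thirds and scaled by laser, measure more consistently from 40–50 m than from 16 m. If faulty height readings are behind that, you could benefit too, as a 20 cm error is 1.25% of 16 m but under 0.5% of 45 m. With a different animal and camera, though, you need your own comparison.

1. Lay a rigid, accurately measured pole, about as long as an adult crocodile, on ground like the sandbank. Decide how much bias you can tolerate.
2. Calibrate the lens and match the camera clock to the rangefinder's.
3. Photograph the pole from directly overhead on about ten hovers at each of 16, 30 and 45 m. Fly away and return between hovers, since frames in a burst share much of their error.
4. Multiply each laser range by the cosines of the aircraft's pitch and roll to get vertical height, and allow for any offset from the camera.
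5. Have the person who will measure the crocodiles mark the pole's ends. Calculate length as height × (span in pixels ÷ focal length in pixels).
6. Express each result as a percentage error: 100 × (estimate − true length) ÷ true length. At each height, the mean of these errors is the bias and their standard deviation is the scatter.

Rule out any height whose bias exceeds your tolerance. Fly the season at whichever remaining height scatters least, even if you can no longer count the scutes.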